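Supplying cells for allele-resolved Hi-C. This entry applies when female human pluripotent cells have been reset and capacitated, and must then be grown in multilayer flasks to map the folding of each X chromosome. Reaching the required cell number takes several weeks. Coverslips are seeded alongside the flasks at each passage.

1. Bank cells first, because changing medium cannot repair an eroded inactive X.
2. Fill the flasks with E8. XIST persists longer there than in XAV939, Activin A and FGF2, despite that medium's continued Wnt inhibition.
3. Stain coverslips initially, at three weeks and before crosslinking, because evidence for E8 is slim and untested in this format.
4. Recognize erosion by loss of both XIST and H3K27me3 domains with biallelic XACT. XACT alone misleads, since newly inactivated chromosomes can retain it.
5. Crosslink early, because E8 cultures eventually erode too.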